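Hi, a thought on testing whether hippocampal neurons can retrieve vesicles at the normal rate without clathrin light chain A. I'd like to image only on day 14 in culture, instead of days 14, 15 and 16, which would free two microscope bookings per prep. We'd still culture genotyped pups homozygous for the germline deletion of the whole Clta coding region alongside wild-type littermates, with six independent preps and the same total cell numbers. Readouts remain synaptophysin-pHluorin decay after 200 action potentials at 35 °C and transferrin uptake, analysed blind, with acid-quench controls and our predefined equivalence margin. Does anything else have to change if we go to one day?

Because the deletion is germline and removes the whole Clta coding region, the neurons have never made light chain A. There is no residual protein decaying between days 14 and 16, as there might be after knockdown or induced recombination, and no truncated product to consider. The later days therefore offer no more complete loss of the protein.

Maturation is another possible reason to retain them. Hippocampal cultures generally have functional synapses and robust vesicle recycling by day 14, and wild-type littermates are measured at the same age. Three consecutive days would provide little developmental range in any case. The result will describe day-14 neurons, which is sufficient for asking whether retrieval can proceed at the normal rate.

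Statistical precision depends mainly on the six independent preparations and the cells sampled within each. Both are unchanged. Repeated days from one preparation were never independent biological replicates, and although they average some session variation, imaging both genotypes in the same session lets shared variation largely cancel. The predefined equivalence margin therefore remains appropriate. The single session will hold more recordings, but coverslips can remain in the incubator until needed, so each cell need spend no longer on the microscope.

Light chain B could compensate for the missing protein, and other retrieval routes could contribute after 200 action potentials at 35 °C. Those possibilities would matter for a claim that light chains, or clathrin itself, are dispensable. The question here is only whether neurons can manage without light chain A, and successful compensation would be a legitimate way of doing so. Two extra days would not distinguish these mechanisms anyway.

The measurement controls are equally unaffected. Acid quenching still helps separate surface retention from slow reacidification, transferrin uptake still reports receptor-mediated endocytosis, and blinding still protects the analysis. None relies on sampling several culture ages.

Nothing else has to change. Imaging can go ahead on day 14 alone, and the two spare bookings per preparation can be released.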